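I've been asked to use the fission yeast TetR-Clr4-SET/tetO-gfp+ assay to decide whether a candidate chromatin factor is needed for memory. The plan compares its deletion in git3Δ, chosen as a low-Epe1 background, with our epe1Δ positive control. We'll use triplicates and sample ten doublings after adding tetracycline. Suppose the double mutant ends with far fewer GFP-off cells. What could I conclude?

Unequal growth is the obvious objection, but sampling by doublings takes care of that.

What bothers me is that one route to low Epe1 is standing in for another, and we only look at the end. An upstream change can touch many things, including the state whose survival is being tested. A group that begins with less of that state can end with less, without losing it any faster.

Here the stand-in is git3Δ, and the state is reporter silencing. I couldn't have predicted this from the pathway, but git3Δ is already defective at this reporter before tetracycline, as are cells in low glucose. Both increase spreading at a native boundary, and the discrepancy is unexplained. So my supposed result could arise even if the candidate did nothing, and I'd be crediting it with a role in inheritance.

I could therefore conclude nothing about the candidate. Dividing by the initial off fraction wouldn't help, since it can't make differently silenced chromatin equivalent.

I'll propose moving the deletion into epe1Δ, which starts properly silenced, and comparing it with epe1Δ alone. Before any release, I'll fix the gate at the 99th percentile of GFP-negative cells and compare full histograms with silenced wild-type and unsilenced controls. If the two strains start alike, I'll calculate final over initial off fractions. If the deletion shifts the baseline, I'll record an initial silencing defect and leave its role in memory unresolved.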